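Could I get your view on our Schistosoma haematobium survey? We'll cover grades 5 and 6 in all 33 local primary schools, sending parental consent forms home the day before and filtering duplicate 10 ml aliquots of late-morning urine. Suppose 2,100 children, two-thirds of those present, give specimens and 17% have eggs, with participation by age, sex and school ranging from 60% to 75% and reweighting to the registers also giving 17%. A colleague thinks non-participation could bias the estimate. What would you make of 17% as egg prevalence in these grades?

My first thought is that a third of the children are missing, so who are they? Uneven participation would matter if the underrepresented groups had different infection rates, say older boys or pupils at schools near the river. But participation only runs from 60% to 75%, so no group is badly underrepresented, and reweighting to the registers leaves the estimate at 17%. Imbalance by age, sex or school therefore isn't moving it.

That leaves the possibility that non-participants differ from their own classmates of the same age and sex. With forms sent home only the day before, I'd expect much of the loss to be unsigned or forgotten paperwork, which has little obvious connection with infection. Even if prevalence in the missing third were 12% or 25%, the overall figure would be about 15% or 20%. To get down to 10%, they would need fewer than zero infections, and even reaching 25% would require about 41% of them to be positive. Nothing here suggests a difference that large.

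The methods suit the question, too. Late morning is near peak egg excretion, duplicate aliquots help with light infections, and you cover every school. About 357 positives out of 2,100 gives a simple binomial interval of roughly 15% to 19%.

I'd accept 17% as a sound estimate of single-day egg prevalence among pupils attending grades 5 and 6, and report it with the participation rate and the matching weighted figure.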